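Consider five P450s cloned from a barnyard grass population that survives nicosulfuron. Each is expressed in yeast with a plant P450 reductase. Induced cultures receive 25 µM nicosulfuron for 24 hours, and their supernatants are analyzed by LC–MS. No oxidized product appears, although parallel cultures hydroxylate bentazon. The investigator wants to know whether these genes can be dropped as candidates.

The usual approach treats bentazon turnover as proof that the assay works, but one herbicide cannot validate a negative for another. Intact yeast can give no detectable nicosulfuron product even when their microsomes hydroxylate it readily. Poor uptake is the likely cause, though it is unproven.

Retest all five as microsomes. Lyse the cells cold with beads, clear at 10,000 × g, and pellet at 100,000 × g. Combine 250 µg protein, 200 µM nicosulfuron and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5. Incubate at 28 °C for 20 minutes, or up to 120 for weak activity. Stop with one volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and promptly look for m/z 427 in positive mode.

Run maize CYP81A9 on nicosulfuron alongside empty-vector and no-NADPH controls. Accept only NADPH-dependent product above background, confirmed by accurate mass and fragmentation.

Microsomes can also miss activity, as with pinoxaden and clodinafop. For any substrate not validated in microsomes, follow a negative with 24-hour feeding of candidate and empty-vector cultures, even when expression is confirmed.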